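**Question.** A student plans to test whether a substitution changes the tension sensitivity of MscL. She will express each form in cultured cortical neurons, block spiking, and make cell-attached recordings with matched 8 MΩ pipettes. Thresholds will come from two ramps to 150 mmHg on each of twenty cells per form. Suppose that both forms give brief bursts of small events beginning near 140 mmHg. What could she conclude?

**Model answer.** The design samples only the beginning of each specimen's loading history, and measures the force applied rather than the force reaching the sensor. Where a shared structure absorbs much of that force, unlike sensors can return like readings. Adding specimens just makes the misleading agreement more precise.

Both forms of MscL sit in membrane backed by cytoskeleton, which probably opposes stretch during the first cycles. A sensitized form would therefore have its threshold overestimated. Readings so near the pressure ceiling could compress a difference further. She could conclude that early responses are similar, but not that the substitution leaves the channel's sensitivity unchanged.

The bursts described are partial responses, whose thresholds can be almost identical in wild type and a strongly sensitized mutant. On the limited evidence available, the difference is seen only in full responses, which often replace them after repeated suction. These are bigger, less noisy and close promptly on release.

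She should repeat the ramp about ten times, with recovery to baseline, seeking several full responses per patch. She should classify waveforms without knowing variant or pressure, average the classes separately, and report the fraction of patches that never convert. Her conclusion should rest on full thresholds compared across cells, checked against excised patches, which should give similar values.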